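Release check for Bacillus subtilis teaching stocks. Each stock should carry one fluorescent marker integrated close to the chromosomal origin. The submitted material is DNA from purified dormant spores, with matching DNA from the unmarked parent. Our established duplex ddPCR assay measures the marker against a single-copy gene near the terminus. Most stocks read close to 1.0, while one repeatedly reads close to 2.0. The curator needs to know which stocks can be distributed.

These ratios arise from counting two sequences across all the chromosomes in an extract. When chromosomes are partly replicated, loci near the origin outnumber those near the terminus, even in slow growers, and a neighboring reference is needed. Dormant B. subtilis spores contain completed chromosomes, so that imbalance is absent and the established assay applies.

1. Check that the parent DNA is negative for the marker and that no-template wells are clean, because contamination or nonspecific amplification would inflate the count.
2. Calculate λ = −ln(negative droplets/total droplets) for each channel, because a positive droplet may contain several molecules.
3. Report λ_marker/λ_reference directly. Each locus is equally represented, so no new reference or positional correction is needed.
4. Accept stocks near 1.0 as single-copy, and distribute them once PCR across the locus confirms the intended structure, which a count alone cannot show.
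5. Hold the stock near 2.0, because it probably carries a second marker copy. Test for vector backbone and additional insertions, or sequence it.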